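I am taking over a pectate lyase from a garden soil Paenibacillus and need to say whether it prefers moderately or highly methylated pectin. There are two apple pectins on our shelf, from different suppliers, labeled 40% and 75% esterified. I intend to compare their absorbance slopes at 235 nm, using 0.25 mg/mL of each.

Those slopes will reflect whole products at one concentration. Smaller pectins often react faster, apparently through having shorter chains, and size can outweigh methylation. A preference rooted in Km can also vanish with more substrate.

I will measure both pectins' size and composition, then sonicate one, confirming smaller size and unchanged methylation. I will assay it beside its parent and polygalacturonic acid at 0.1 and 2 mg/mL. Until a preference survives accounting for size, say by regression across fifteen characterized pectins, and matches rate curves, I will report only which bottle reacts faster at which concentration.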